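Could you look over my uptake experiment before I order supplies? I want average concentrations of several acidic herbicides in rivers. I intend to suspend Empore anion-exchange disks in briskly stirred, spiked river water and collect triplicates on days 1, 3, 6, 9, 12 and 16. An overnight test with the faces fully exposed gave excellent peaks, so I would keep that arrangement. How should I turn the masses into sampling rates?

Add 0.2 µm polyethersulfone membranes to your order. With exposed faces, your last three collections may be hard to process at all, because bare disks can start failing physically about a week into fast flow. That timing is not well established, so put in some extras and see how they handle. Your present arrangement is best kept for yes-or-no sampling lasting one to four days.

Soak the membranes in methanol overnight and rinse them. Condition the disks with acetone, methanol, water, 1 M sodium hydroxide and water, and assemble them wet. Change the spiked water before the samplers strip about a tenth of it, analyzing it on both sides of each change.

For each herbicide, fit M(t) = M∞(1 − exp(−kt)), then fit a straight line through the points up to ln(2)/k. Its slope divided by the mean water concentration is your rate, Rs. Add collections on days 2 and 4, since that half-time can arrive in six days even behind a membrane.

In the river, use M/(Rs × t). Stay out beyond the half-time only if including later calibration points leaves the slope almost unchanged.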